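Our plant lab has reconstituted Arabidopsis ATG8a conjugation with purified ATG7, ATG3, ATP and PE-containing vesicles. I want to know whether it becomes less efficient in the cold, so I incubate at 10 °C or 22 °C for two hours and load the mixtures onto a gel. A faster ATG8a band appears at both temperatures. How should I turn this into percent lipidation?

Measure what sediments with the vesicles. ATG7 also makes soluble AMPylated protein, which can inflate the faster band. That overlap is known for LC3B, so test it for ATG8a by looking for a fast supernatant band without ATG3. Dropping ATP would remove both products and hide the problem.

Centrifuge fresh, detergent-free reactions at about 180,000 × g for 30 minutes, then run equal proportions of pellet and supernatant. At each temperature, report 100 × fast pellet band / total ATG8a across both fractions, with the no-ATG3 pellet showing your background.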